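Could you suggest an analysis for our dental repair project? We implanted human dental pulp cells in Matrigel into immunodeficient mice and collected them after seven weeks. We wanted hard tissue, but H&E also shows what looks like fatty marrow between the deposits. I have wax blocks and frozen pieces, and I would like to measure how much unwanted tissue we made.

First establish whether you have any fat, because unresorbed Matrigel can leave convincing imitations of adipocytes.

Stain your wax sections for perilipin. Use the frozen pieces for Oil Red O, since wax processing extracts lipid. Treat a fat pad identically as your positive control.

Measure only perilipin-rimmed vacuoles backed by lipid staining. If the control stains but your vacuoles take neither stain, record them as non-adipocytic spaces, probably gel.

The surrounding cells could be inflammatory, so compare them with femoral marrow, looking for sinusoids, megakaryocytes and developing blood cells before scoring them as marrow-like.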